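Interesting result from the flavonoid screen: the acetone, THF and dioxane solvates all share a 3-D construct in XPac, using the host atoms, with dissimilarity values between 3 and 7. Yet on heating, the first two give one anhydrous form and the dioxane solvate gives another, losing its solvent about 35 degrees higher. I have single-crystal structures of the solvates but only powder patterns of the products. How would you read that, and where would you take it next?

The solvates may share a host framework, but check that first. XPac can report a 3-D construct from alternate molecules alone, and your values of 3 to 7 describe only those matched. See whether the construct includes every host, and compare the cells for a doubled axis. Then overlay 20 to 30 hosts in Mercury, ignoring solvent and reaching beyond one double layer, since the default 15 can miss different stacking of flat molecules. If the dioxane solvate packs differently, that could explain its behaviour.

If every host matches, the guest probably determines how the framework collapses. Dioxane is less volatile and has two acceptor oxygens, so it may bridge hosts where acetone and THF cannot. My best bet is that it survives to a temperature where the host can reorganise into a more stable form, while the other two empty earlier and leave a metastable one. Alternatively, the departing dioxane may direct nucleation itself.

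The quickest experiment is to heat the acetone or THF product to the dioxane desolvation temperature, hold it for 30 to 60 minutes and rerun the powder pattern. Conversion means temperature is enough to explain the difference. If nothing changes, try the reverse by desolvating the dioxane crystals under vacuum at the lowest workable temperature. Getting its usual product there too would point towards the guest, or any packing difference you found.

Next I'd run TGA and DSC at 5 to 10 °C per minute, checking stoichiometry and looking for a recrystallisation exotherm. Keep particle size similar and use open pans, since trapped vapour can change the product. Hot-stage microscopy will reveal any dissolution in released solvent, and variable-temperature powder diffraction can catch an intermediate. XPac says nothing about how tightly the solvent is held, so in your existing structures, compare the guest hydrogen bonds and see whether the solvent occupies open channels or pinched-off cavities.

To rank the anhydrous forms, slurry them together for several days at room temperature and again warm, using a solvent that gave no solvate in your screen. Then try indexing both patterns, as a retained solvate axis would hint that chains or stacks survive. For full structures, use each powder to seed crystal growth. Failing that, a fairly rigid flavonoid is a good candidate for solution from capillary powder data, or electron diffraction if the peaks are too broad.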